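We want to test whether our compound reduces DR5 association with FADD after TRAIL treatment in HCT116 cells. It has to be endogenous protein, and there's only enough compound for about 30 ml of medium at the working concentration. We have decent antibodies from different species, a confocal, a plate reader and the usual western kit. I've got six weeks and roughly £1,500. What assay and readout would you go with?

I'd immunoprecipitate endogenous DR5 and blot for FADD. This is the established way to measure DISC assembly, it fits your budget, and 30 ml is enough because only the compound-treated dishes use any.

1. Spend two weeks optimising without compound. Use one 80% confluent 10 cm dish per condition, and try 0.5 to 1 µg/ml TRAIL for 15, 30 and 60 minutes. Choose the earliest time with clear FADD recruitment.
2. Compare vehicle alone, vehicle plus TRAIL and compound plus TRAIL, with an IgG control. Pretreat in 5 ml, for an hour unless you know it needs longer, and add TRAIL directly. Four repeats use 20 ml, leaving enough for a compound-only dish and a spare.
3. Wash in ice-cold PBS and lyse in 30 mM Tris pH 7.5, 150 mM NaCl, 10% glycerol and 1% Triton with protease inhibitors. Incubate equal protein, around 1 to 2 mg, with 2 to 4 µg anti-DR5 and protein A/G beads overnight at 4°C, then wash four times.
4. Blot for FADD, DR5 and caspase-8, including inputs. FADD runs near the antibody light chain, so use a conformation-specific secondary or crosslink the antibody to the beads.
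5. Report FADD divided by recovered DR5, relative to vehicle plus TRAIL, using unsaturated exposures. Reduced caspase-8 recruitment would support the result.

Include 20 µM zVAD-fmk in all dishes to limit cell loss. Check surface DR5 by staining unpermeabilised cells too, since less receptor could mimic a block in recruitment. TRAIL will probably be your main expense, so buy one lot.

If the DR5 antibody pulls down poorly, capture the complex with biotinylated or FLAG-tagged TRAIL, although this also recovers DR4. If neither works by week three, or you need a dose response, switch to PLA on the confocal. It needs only about 200 µl of medium per well, but requires a cytoplasmic DR5 epitope, a knockdown control and a sizeable share of your budget. TRAIL clusters DR5, and clustering can enlarge PLA dots without adding more. This varies between labs and may not apply to DR5, so compare dot count, area and intensity with and without TRAIL, and choose the most reproducible readout before using any compound.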